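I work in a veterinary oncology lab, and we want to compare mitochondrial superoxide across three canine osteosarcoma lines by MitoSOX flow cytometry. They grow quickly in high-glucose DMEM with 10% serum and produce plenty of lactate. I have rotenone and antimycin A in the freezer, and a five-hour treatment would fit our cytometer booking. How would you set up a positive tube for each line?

Most people would pipette the inhibitors into the growth medium, but glucose can keep glycolytic cells near baseline even at high doses. A large rise may require inhibition and glucose withdrawal together.

Rinse twice with warm PBS. Add glucose-free DMEM containing glutamine, cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A (also try 1–10 µM). After five hours, or sooner if cells are dying, stain for 30 minutes with 5 µM MitoSOX without glucose. Wash and measure live cells.

Findings elsewhere are mixed, so first test each line with vehicle and inhibitors in both media.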